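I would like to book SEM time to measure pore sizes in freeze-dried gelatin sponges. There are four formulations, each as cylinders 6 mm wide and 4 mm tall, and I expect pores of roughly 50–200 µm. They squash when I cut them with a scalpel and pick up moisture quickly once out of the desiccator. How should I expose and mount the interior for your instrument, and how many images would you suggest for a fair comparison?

Freeze-fracturing the dry sponges in liquid nitrogen is the best starting point, as it usually opens the pores without crushing them. Please bring three cylinders per formulation, ideally from independent batches, plus spares for practice.

1. Nick one edge, immerse the cylinder until vigorous boiling stops, and snap it with precooled forceps. If it is too short to grip, split it with a tap on a chilled razor blade. Expose both transverse and longitudinal faces, since pores often elongate along the freezing direction.
2. Transfer the pieces while still cold to a freeze-dryer or vacuum desiccator and leave them under vacuum overnight, so condensation cannot collapse the walls.
3. Mount pieces about 2 mm thick, fracture face up, on carbon tabs on aluminium stubs without pressing the top. Run a little carbon paint down one side, let it dry fully, and transport them sealed over silica gel.
4. Request about 10 nm of gold or gold/palladium, with tilt and rotation, just before imaging. Start with secondary electrons at 3–5 kV in high vacuum, lowering the voltage or recoating if they charge.

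For the comparison, take six non-overlapping images per cylinder, three per orientation, at predetermined positions from centre to edge. A field about 1.2 mm wide, roughly 100×, should suit your pores. That makes 72 images, so allow about half a day, plus coating.

Measure at least 100 pores per cylinder in ImageJ, using one definition of diameter and coded filenames. Treat each cylinder as one replicate, and report the results as apparent dry pore sizes, since fractures rarely pass through pore centres.

If the fracture faces are too uneven, or you need pore connectivity, micro-CT is a good alternative that avoids cutting.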